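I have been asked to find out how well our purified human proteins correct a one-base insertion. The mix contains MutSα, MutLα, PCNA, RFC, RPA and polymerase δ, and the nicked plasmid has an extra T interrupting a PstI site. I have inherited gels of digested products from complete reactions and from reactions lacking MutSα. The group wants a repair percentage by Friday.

A quick percentage could count unrepaired plasmid as corrected. PstI nicks the strand without the T, so a nearby MutLα nick opposite yields identical fragments without synthesis. I'll omit only polymerase, keeping MutSα and everything else needed for nicking, and subtract that percent cleaved from the complete reaction's.

I won't subtract the MutSα-free lane. It loses those nicks and might gain polymerase δ strand displacement, as happens with yeast proteins, though human proteins may differ. For mispair dependence, I'll substitute the human counterpart of binding-defective yeast Msh2-Msh6(F337A), which should abolish mispair-directed repair.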